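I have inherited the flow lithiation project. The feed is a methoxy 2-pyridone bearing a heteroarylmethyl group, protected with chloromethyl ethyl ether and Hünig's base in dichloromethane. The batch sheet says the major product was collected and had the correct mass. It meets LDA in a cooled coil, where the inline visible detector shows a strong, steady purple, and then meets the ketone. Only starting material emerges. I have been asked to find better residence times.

Before touching the pumps, I need to know what the feed is. With this chloride, less polar solvents can favour alkylation on nitrogen, and the mass would be correct either way. An N-protected pyridone can form a purple anion that gives no adduct, presumably because it is too stabilised. My detector therefore says nothing about whether addition will work.

I will run HSQC to find the carbon behind the protecting group's methylene singlet. Near 91 ppm means the O-ether, and then residence times deserve attention. At 71–78 ppm, I will confirm N-attachment by looking for HMBC cross-peaks to both carbons beside nitrogen.

In that case I remake the feed. Silver carbonate is tempting, but here it could give me nothing except N-isomer. I will use dry DMF at 0.3 M, 2 equivalents of Hünig's base and 3 of the carcinogenic chloride, for 3 hours at room temperature in the hood, then separate the isomers.

Precedent is slight, and dichloromethane sometimes gives useful O-ether, so the spectra and a small batch addition will decide.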